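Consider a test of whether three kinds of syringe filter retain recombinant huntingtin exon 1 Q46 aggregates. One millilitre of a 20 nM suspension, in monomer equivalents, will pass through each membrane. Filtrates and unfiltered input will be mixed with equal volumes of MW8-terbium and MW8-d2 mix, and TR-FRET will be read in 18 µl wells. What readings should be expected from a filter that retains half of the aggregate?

Removal is being inferred from a drop in signal, which requires that the input be detectable. That cannot be assumed from an antibody's reputation. In a proximity assay without washing, sensitivity may be poor, probably because few antibodies bind close enough together to show above the unbound majority.

Here the input is 10 nM in the well and the filtrate 5 nM. Both will probably read as blank. Judged by its filtrate alone, even a membrane that passes everything would seem to retain everything.

TR-FRET with MW8 on both sides needs roughly 40 nM of these aggregates and has a range of about two log units. Filter a 1 µM suspension instead, and combine 9 µl with 9 µl containing 3 ng MW8-terbium and 30 ng MW8-d2. Input will then be 500 nM and a half-depleted filtrate 250 nM. Confirm proportionality by twofold titration from a few micromolar to about 20 nM. If the filters must be tested at 20 nM, use washed electrochemiluminescence, where this pair does have picomolar sensitivity, and dilute the samples to about 500 pM.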